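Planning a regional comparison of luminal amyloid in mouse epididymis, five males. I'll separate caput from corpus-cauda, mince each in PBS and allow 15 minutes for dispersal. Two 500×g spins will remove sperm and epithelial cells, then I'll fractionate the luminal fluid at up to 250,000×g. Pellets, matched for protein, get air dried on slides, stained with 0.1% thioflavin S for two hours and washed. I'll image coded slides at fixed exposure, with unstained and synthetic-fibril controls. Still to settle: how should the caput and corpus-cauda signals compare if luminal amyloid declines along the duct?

Let's follow an amyloid assembly out of the duct. At mincing, it enters PBS along with sperm and the contents of cut cells. Could those contents impersonate it? Some debris will survive the clearing spins and bind dye, and the caput has more tissue relative to its lumen. However, cells and large fragments are removed, washing reduces weak binding, and ordinary debris adds protein with comparatively little fluorescence. To create or reverse a substantial regional difference, it would have to be both abundant and brightly stained. We would expect it mainly to blur the contrast, though unstained slides cannot measure that contribution.

Next, our assembly sits diluted for 15 minutes and then waits through the spins. Loose oligomers may dissociate, but mature cross-beta structures generally survive this timescale, and dilution discourages new assembly. Very large or sperm-bound material may leave at 500×g, so we are measuring the freely dispersed portion. Drying could add some aggregation, but we have no particular reason to expect enough regional bias to reverse the order.

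Finally, it lands on a slide matched for protein. Its signal now reflects amyloid per unit of pellet protein. If amyloid and all other sedimenting protein fell in proportion, matching would hide the decline. That would be something of a coincidence, because vesicles and other particles remain plentiful distally, but we should record each pellet's total protein yield.

If luminal amyloid declines along the duct, we should therefore expect brighter thioflavin S staining in caput pellets and weaker, though not necessarily absent, staining in the corresponding corpus-cauda pellets. We should compare the same fractions within each male, using integrated, background-subtracted fluorescence below saturation. We would report less thioflavin-reactive material per unit of pellet protein distally, and intact sections could confirm its luminal location.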